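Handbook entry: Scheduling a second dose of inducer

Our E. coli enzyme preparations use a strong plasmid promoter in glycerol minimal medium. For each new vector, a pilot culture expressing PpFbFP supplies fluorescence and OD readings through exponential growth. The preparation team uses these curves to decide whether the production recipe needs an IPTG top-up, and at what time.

1. Do not schedule a dose from these curves alone. PpFbFP fluorescence/OD can decline here under a steady promoter, partly from degradation and perhaps from insufficient flavin.
2. Repeat the pilot aerobically with iLOV and a YFP benchmark, keeping promoter, vector, host and medium identical, so that only the reporter differs.
3. Subtract nonexpressing cells' fluorescence/OD, because iLOV is dim, and compare exponential-phase trends.
4. Test a top-up only if both decline, since a promoter change should affect both. Evidence for this drift is narrow, so check each new system.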